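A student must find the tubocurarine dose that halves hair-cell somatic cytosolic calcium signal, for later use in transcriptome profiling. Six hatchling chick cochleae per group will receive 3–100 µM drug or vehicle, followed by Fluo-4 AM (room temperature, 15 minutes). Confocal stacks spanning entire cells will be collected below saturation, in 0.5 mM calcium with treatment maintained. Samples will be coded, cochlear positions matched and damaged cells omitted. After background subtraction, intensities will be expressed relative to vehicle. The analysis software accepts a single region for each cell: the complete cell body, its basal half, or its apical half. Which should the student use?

Fluo-4 AM crosses the membrane as a neutral ester, so its entry shouldn't depend on the transduction channels that tubocurarine blocks, and giving the drug first is reasonable. Once inside, it is meant to be cleaved and trapped in the cytosol. Some can leak out, but matched loading should make that similar across groups. Some can also enter organelles before cleavage, or be taken up by endocytosis, and then report the calcium in those compartments. A short load at room temperature limits this without necessarily eliminating it.

Where would that dye end up? In a hair cell, the region beneath the cuticular plate is crowded with mitochondria, vesicles and other membranes, and apical endocytosis is active. Dye trapped in a calcium-rich compartment can be bright and respond little to channel block. Background subtraction won't remove it, because it lies inside the cell, and dividing by vehicle won't either. If it supplied 30% of the control signal and stayed constant, halving the measured intensity would require about a 70% fall in the cytosolic part. The student would then carry too high a dose into transcriptome profiling.

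The apical half is attractive because it is nearest the calcium entering through the bundle, but it is the most exposed to this risk. The complete cell body gives more photons and seems the natural match for a somatic measurement, yet stacks spanning the cell would include all of that apical fluorescence too.

The basal half has its own complications. It contains much of the nucleus, but nuclear pores let resting calcium there track the cytosol. It also has synaptic calcium entry and cholinergic receptors sensitive to tubocurarine, but any effect through those is still a real cytosolic change, which is what the student is after. Saturation, damage and cochlear position are already controlled and don't favour any region.

I can't tell how much dye will be sequestered, but avoiding its likeliest location costs little. The student should use the basal half.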